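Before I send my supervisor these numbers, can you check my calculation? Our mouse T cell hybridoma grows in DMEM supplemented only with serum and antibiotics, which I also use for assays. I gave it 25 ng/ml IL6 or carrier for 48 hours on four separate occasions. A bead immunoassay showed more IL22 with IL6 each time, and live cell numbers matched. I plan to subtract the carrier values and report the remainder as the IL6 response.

Your calculation is appropriate. It could overstate what IL6 does alone if the cells were maintained in IL7, which can amplify IL22 induction while leaving carrier wells low. You would then wash them and compare responses with and without IL7. Your hybridoma is grown and tested without cytokine supplements, so that extra work is unnecessary.

Subtract the carrier mean from the IL6 mean within each run, then report the average of the four differences with a confidence interval. Show the matching live counts to support increased secretion per cell, and send it.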